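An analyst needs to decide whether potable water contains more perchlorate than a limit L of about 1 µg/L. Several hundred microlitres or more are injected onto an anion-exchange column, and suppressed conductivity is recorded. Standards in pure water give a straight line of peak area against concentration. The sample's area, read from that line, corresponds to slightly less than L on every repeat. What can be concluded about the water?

Begin with the standards, whose area is A = kC for concentration C and slope k at injection volume V.

A real sample also delivers major anions, at tens of thousands of times the perchlorate concentration and in amounts proportional to V. Perchlorate is distorted on their tail, so only a fraction R of its expected area is integrated. Thus A = RkC, and the reported value is M = A/k = RC.

Raising V enlarges the interfering peak, while lowering C leaves a smaller peak to distinguish from it. Both reduce R, which can be roughly 0.5–0.7 near 1 µg/L in ordinary drinking water. Averaging repeats cannot remove this factor, and clean checks never encounter it.

To obtain R, spike comparable perchlorate-free water at L, inject volume V and divide its area by that of a pure-water standard at L. Then C ≈ M/R, and any M above R × L is a probable exceedance needing confirmation by mass spectrometry or matrix-matched calibration.

Evidence from different laboratories conflicts, so measure R on your own system.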